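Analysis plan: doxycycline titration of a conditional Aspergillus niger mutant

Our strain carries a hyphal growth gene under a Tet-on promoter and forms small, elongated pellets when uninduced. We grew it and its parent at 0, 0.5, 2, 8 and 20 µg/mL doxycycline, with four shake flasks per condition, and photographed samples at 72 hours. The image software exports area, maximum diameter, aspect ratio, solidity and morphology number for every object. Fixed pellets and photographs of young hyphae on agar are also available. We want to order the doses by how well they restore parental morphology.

Base the ranking on three separate gaps from the parent: diameter, aspect ratio and pelleted percentage. Morphology number (MN) will not decide the order, because it can stay flat during real rescue.

For roughly elliptical pellets, MN ≈ (solidity/aspect ratio)^1.5, regardless of size. Uniformly stunted hyphae leave a fairly smooth edge. If normal hyphae return in patches, the edge turns ragged and solidity falls, which can cancel the gain from rounder pellets. Solidity alone could reverse the order, and a combined distance containing it would share the bias.

Build the ranking as follows.

1. Inspect outlined images and set area cutoffs for debris, dispersed mycelium and pellets. Exclude mats or reimage diluted samples, since mats can pass as pellets.
2. For each flask, calculate pelleted percentage as 100 × pellet area / total fungal area.
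3. Plot flask summaries of diameter, area, aspect ratio, solidity and MN against dose in separate panels, alongside the parent.
4. Subtract the parent's value at the same dose for each measurement, and compare neighbouring doses. Estimate intervals with flasks as replicates.
5. Wherever measurements disagree, examine pellet edges under the microscope. Attribute low solidity to healthy outgrowth, damage or faulty segmentation before calling it deterioration.
6. Order the doses by the three gaps, smallest first. Omit area, which largely repeats diameter. Add solidity only if the images show that it follows recovery.
7. Check the order against hyphal length and length per branch on agar, which may follow pellet size much better than solidity.
8. Report ties, conflicts and remaining defects, such as full-sized pellets that stay elongated.

The patchy outgrowth explanation rests on limited visual evidence for a single gene, so step 5 must establish whether it holds in our strain. If solidity and aspect ratio do not oppose each other, MN can serve as our shape summary.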